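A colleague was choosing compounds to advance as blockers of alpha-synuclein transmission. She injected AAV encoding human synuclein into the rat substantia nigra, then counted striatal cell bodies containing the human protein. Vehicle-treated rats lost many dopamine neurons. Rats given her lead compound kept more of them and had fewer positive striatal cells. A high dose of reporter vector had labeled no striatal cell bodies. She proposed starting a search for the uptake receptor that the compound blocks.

The usual reading equates fewer positive cells with less protein transfer, but those cells may have been transduced by AAV escaping from dying terminals. A compound that merely protects axons would then give her result. The reporter group, having no degeneration, cannot favor either explanation.

Before any receptor search, she should give reporter plus the damaging synuclein dose, alongside reporter alone at matched total particles. Striatal reporter appearing only with degeneration would point to vector release. Because that mechanism rests on indirect evidence, she should also test striatal cells for transgene RNA. So far, she has shown neuroprotection.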